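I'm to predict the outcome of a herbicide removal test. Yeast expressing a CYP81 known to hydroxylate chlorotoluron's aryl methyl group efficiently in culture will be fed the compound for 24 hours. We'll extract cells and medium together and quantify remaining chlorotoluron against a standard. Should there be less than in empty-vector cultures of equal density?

A reactive first product will sit with living cells all day, and such products can be drained by a later, irreversible step. That happens with pinoxaden, whose primary alcohol can be undetectable in these cultures while the acid appears. Chlorotoluron's methyl group also gives a primary alcohol, so some acid is possible.

But this misleads only someone who judges activity by the alcohol, and I'm counting parent. Each molecule leaves that pool at the first oxidation, and counts as one molecule lost whether it ends as alcohol, aldehyde or acid.

I expect less chlorotoluron with the P450. I'll measure the parent at 24 hours as planned and report the difference from empty vector.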